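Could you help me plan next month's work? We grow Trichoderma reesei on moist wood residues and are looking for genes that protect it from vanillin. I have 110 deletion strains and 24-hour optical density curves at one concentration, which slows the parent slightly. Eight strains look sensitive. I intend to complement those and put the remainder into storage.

Test all 110 on agar first. With furfural, Neurospora mutants can look normal by optical density yet be clearly sensitive as colonies. Whether your system does likewise needs checking.

Run both formats untreated and at separately calibrated moderate and strong doses, with three independent replicates and the parent. Score germination, lag, endpoint absorbance and several days of radial extension separately. Divide each mutant's treated/untreated extension ratio by the parent's; values below one suggest sensitivity. Keep every strain with any reproducible defect beyond parental variation, and shelve only those normal in both formats.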